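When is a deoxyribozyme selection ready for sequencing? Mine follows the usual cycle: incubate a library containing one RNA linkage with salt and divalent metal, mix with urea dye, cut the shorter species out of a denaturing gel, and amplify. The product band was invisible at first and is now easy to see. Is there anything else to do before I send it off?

Most people would run a few more rounds and sequence once the band levels off. But more rounds enrich anything that lands in your slice, including uncut guanine-rich strands. Reaction salt lets some of these fold tightly enough to survive urea and imitate a shorter molecule.

Get evidence of a break first. Ideally, put different labels on the two sides of the RNA linkage. Scission gives two separately labelled fragments, while folding puts both labels in the fast band and gives no small piece. More cheaply, extract the band, heat it salt-free, and immediately run it again with markers. Reappearance at full length means it was intact. Nobody knows how widespread this problem is, but if it accounts for most of your band, return to an early pool.

From now on, end each reaction with twice as much EDTA as divalent metal, followed by ethanol precipitation and a 70% ethanol wash. Use 7 M urea loading buffer with EDTA and no extra salt. Heat for five minutes at 90 °C and load without pausing, because a few minutes of cooling can permit refolding.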